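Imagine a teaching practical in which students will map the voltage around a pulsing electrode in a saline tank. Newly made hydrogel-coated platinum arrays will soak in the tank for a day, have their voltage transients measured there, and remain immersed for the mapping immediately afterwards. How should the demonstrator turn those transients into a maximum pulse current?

Each transient combines a resistive step, the access voltage, with electrode polarisation. Subtracting that step from the voltage ending the cathodic phase therefore isolates polarisation. If balanced biphasic pulses of current I and phase width t bring it to −0.6 V against Ag/AgCl, the allowable charge is It, and the injection limit is It/A for geometric area A.

Drying followed by ethylene oxide sterilisation lowers this limit and would call for remeasurement after rehydration. These arrays stay wet and are used at once, so the fresh value applies. Keep the same phase width and set the current below I.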